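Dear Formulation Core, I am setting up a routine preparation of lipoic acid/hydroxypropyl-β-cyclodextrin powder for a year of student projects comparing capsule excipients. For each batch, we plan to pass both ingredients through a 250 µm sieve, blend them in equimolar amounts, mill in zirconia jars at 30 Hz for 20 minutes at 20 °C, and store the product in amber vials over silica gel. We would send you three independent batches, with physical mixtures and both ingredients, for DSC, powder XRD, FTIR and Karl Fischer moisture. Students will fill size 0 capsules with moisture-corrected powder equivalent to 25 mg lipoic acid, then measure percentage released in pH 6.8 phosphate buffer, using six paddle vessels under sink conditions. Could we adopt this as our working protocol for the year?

Every release percentage will assume that a capsule holds 25 mg of lipoic acid, so I want to check whether that much survives from weighing to dissolution. The quantities work: an equimolar blend needs roughly 170 mg of cyclodextrin per dose, which fits a size 0 capsule with room for excipient. Karl Fischer handles the water, and sieving before weighing should not alter the ratio.

The mill concerns me more. Lipoic acid has a strained disulfide ring that readily opens and polymerises with heat, light or mechanical stress. The racemate melts at roughly 60 °C, and the R form lower still. A nominal 20 °C does not prevent the jar and impact sites from warming during 20 minutes at 30 Hz. Cyclodextrin may protect molecules once they are included, but they begin outside it. Some drug could become poorly soluble polymer, and some could smear onto the jar and stay there.

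Would the proposed tests reveal this? Losing the melting peak and diffraction lines would look like successful complexation, yet amorphous polymer could produce the same result. FTIR sees disulfide bonds poorly, and carbonyl shifts would be ambiguous. Three batches could agree closely while all being short of intact drug.

In storage, amber glass and silica gel deal reasonably with light and moisture, but cannot guarantee that uncomplexed amorphous drug stays monomeric. At the final step, pH 6.8 ionises the acid and sink conditions remove solubility limits, so the medium seems suitable. However, missing monomer would appear as incomplete release, and differences between batches or storage ages could be blamed on excipients.

I would adopt the protocol with one addition: a stability-indicating HPLC assay of intact lipoic acid in each milled batch, against the physical mixture, repeated before each project. Base fill weights and release percentages on that content, and reject batches showing substantial loss. I am unsure how much polymer will form, but confident that the present tests risk missing it.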